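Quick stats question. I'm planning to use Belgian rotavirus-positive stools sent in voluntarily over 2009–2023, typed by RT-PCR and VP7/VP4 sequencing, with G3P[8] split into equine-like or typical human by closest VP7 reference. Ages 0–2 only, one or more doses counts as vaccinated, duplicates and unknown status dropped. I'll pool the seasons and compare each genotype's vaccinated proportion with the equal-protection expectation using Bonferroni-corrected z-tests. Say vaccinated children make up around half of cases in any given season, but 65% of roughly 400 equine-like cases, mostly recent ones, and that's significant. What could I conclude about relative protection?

You could reasonably conclude that vaccination protects less well against equine-like G3P[8] than against the other circulating genotypes, among the kinds of cases that get submitted. With 400 cases, your 65% has a 95% confidence interval of roughly 60–70%, well clear of half.

The recent clustering of equine-like cases made me think about the pooling. If vaccinated children made up more of the cases in later seasons, any late-arriving genotype would look vaccine-associated. But that would need a vaccinated share near 65% in those seasons, and yours is around half throughout. However you weight the seasons, the expectation stays near 50%, so pooling doesn't explain the excess.

For the size of the effect, 65:35 against 50:50 gives an odds ratio of about 1.9. The direct comparison with all other genotypes will be somewhat larger if your 50% includes the equine-like cases, and that is the one I'd report. It estimates how much more of the risk remains after vaccination for this genotype than for the rest. Purely as an illustration, if effectiveness against the others were 85%, an odds ratio of 1.9 would put it at roughly 72% against equine-like strains.

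Because everyone in your dataset is a case, you can't get absolute effectiveness from it, and the vaccine may still protect well against both. I'd write that equine-like G3P[8] is over-represented among vaccinated cases, consistent with lower relative protection after at least one dose.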